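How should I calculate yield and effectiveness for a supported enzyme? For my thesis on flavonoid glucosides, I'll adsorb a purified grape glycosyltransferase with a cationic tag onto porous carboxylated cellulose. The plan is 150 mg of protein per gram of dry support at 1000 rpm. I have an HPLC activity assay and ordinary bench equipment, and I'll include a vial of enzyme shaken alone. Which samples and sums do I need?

Add a protein assay to your plan. Under those conditions, expect about a fifth of the protein to bind while about twice that share of activity leaves solution. What stays dissolved is up to about 30% less active per milligram. Using HPLC alone would give you roughly twice the yield and half the effectiveness that a protein balance does. Keep your enzyme-only vial, but it can't detect a loss that requires the support.

1. Determine total protein, P₀, and total activity, A₀, in the loading solution.
2. After loading, collect the supernatant and all rinses, and determine their totals, P₁ and A₁. Use buffer shaken with support as the protein blank. Check for precipitate, which the subtraction would treat as bound.
3. Run the rinsed support through the same activity assay to obtain its total activity, A_obs.
4. Work out a₀ = A₀/P₀ and a₁ = A₁/P₁, and compare them with each other and with your enzyme-only vial.
5. Calculate protein yield as (P₀ − P₁)/P₀ and apparent activity yield as (A₀ − A₁)/A₀.
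6. Calculate effectiveness as A_obs/[(P₀ − P₁) × a₀], which compares bound protein with an equal mass of your starting enzyme.

Be careful about assigning a cause in your thesis. Shaking with support may inactivate dissolved enzyme, or the support may favor active molecules in a partly inactive preparation. In the second case, step 6 overstates how much activity those molecules retain. The difference between the yields won't distinguish the two.

Slower shaking lessens the drop in specific activity. There is thin evidence that faster shaking makes a more active catalyst, however, so compare activity per gram of support before changing speed.

For the write-up, either yield is fine if a₁ equals a₀. If a₁ is lower, tabulate both, keep the word "apparent" on the activity yield, and say that effectiveness was calculated from bound protein.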